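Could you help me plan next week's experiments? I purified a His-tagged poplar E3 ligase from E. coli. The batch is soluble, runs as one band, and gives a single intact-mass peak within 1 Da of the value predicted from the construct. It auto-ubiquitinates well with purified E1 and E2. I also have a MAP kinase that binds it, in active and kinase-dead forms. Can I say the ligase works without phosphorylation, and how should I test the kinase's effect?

Yes, you can say that for this assay. Activity straight from E. coli is ambiguous when host kinases may have phosphorylated the protein, and then I would ask for phosphatase treatment followed by a kinase rescue. Your mass measurement settles the matter, since even one phosphate would have shifted the peak by about 80 Da. Use the batch as it is.

1. Set up matched reactions with active and dead kinase. Start with one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MgCl₂, 1 mM DTT and 0.2 mM ATP.
2. Probe for phosphorylated Ser/Thr and normalize the ligase band to its His signal. An increase specific to the active kinase identifies your ligase as an in vitro substrate.
3. Compare auto-ubiquitination using equal ligase inputs and early time points, since phosphorylation could still change the rate. Make sure the kinase is not picking up ubiquitin and adding to the ladder.

If you find an effect, map and mutate the sites, then ask separately whether it operates in poplar cells.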